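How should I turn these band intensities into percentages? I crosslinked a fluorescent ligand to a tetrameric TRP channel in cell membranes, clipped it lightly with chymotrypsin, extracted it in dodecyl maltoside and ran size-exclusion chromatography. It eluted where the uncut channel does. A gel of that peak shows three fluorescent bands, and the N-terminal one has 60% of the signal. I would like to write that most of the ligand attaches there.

Most people would divide each band by the lane total, as you have. That describes only the label that stayed with the tetramer. A clipped channel may release a domain in detergent with little change in its hydrodynamic size, so the elution volume cannot rule out losing your most heavily labeled piece.

Run uncut material and digests labeled with and without excess competitor. Put every fraction on gels, especially the later ones, along with any pellet removed before injection. Image fluorescence and protein. Identify each competable band by mass spectrometry, since a released fragment can coelute with unrelated proteins that also bind your ligand.

Sum each channel fragment's competable signal over all fractions, correcting for the proportion loaded. If released regions hold a fraction f of the label, your share becomes 60% × (1 − f).

Check the total against uncut channel. Also label and digest purified channel and load it directly, looking for bands your peak lacks, although purification can alter the pattern. Evidence for such losses is thin, so let these checks decide whether yours has any.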